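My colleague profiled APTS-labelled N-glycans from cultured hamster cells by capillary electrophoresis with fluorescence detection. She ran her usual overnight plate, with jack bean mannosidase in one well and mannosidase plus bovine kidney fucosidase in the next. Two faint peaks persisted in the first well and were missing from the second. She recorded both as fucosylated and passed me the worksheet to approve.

I would hold both assignments. Fucosidase from bovine kidney can contain up to about 0.2% β-N-acetylglucosaminidase, apparently enough overnight to remove protective GlcNAc from faint species. Mannosidase then digests them, fucosylated or not. This happens in the well, so electrophoresis is as vulnerable as chromatography.

She should treat a separate aliquot with glucosaminidase, where a shift indicates terminal GlcNAc, and count the peaks as fucosylated only if mass spectrometry finds fucose. The contamination remains unproven, but she can test her lot on a fucose-free, GlcNAc-capped standard under matching conditions.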